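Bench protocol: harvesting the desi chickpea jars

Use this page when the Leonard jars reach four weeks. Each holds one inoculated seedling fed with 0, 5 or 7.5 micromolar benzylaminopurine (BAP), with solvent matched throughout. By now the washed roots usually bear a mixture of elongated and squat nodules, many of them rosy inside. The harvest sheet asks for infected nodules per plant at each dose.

1. Collect the reference jars sown with the batch. Uninoculated BAP plants show uninfected tissue, inoculated solvent plants show infected tissue, and uninoculated solvent plants expose contamination.
2. Count and keep every swelling, rosy ones included. BAP can produce rhizobia-free pseudonodules that become pink with age, so a colour tally would exaggerate infection in dosed jars.
3. Slice each through its middle at 100 micrometres in 3% agarose. You need to see cells, because shape is only a hint and either type can have peripheral vascular bundles.
4. Apply 0.05% toluidine blue, pH 4.4, adjusting the time until the references are clearly different.
5. Enter "infected" only for large central cells with dark purple contents, since walls stain regardless. Enter "uninfected" when several slices show just smaller cells with unstained interiors, and "unscorable" for decay.
6. Total the infected entries for each plant. This measures infection without establishing fixation.
7. Note colour beside each score. Evidence for pink pseudonodules is sparse, and these notes show how our cultivar behaves.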